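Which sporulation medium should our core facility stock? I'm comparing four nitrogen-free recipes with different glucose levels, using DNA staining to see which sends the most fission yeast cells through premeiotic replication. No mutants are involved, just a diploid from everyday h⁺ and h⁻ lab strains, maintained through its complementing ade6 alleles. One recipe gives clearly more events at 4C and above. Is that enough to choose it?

Not yet, because that recipe might simply favor conjugation. Your kind of diploid culture contains cells expressing just one mating type, which can sit at 2C or pair up and swell the high-DNA signal.

Retest the media with a diploid whose parents both carry H1Δ17 to stop mat1 switching. Tag mat1-P with a linked hphMX and mat1-M with a linked natMX, cross, and use fresh colonies from plates containing both antibiotics. Then compare singlet profiles. Switching has not been proved to be the culprit, so confirm by microscopy that spores form without mating.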